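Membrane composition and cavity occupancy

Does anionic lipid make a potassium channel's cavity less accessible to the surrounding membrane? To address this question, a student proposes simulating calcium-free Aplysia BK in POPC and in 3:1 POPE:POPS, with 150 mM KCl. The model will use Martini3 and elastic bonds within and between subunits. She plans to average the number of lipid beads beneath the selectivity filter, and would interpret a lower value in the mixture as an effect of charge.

Such counts arise as lipids move into a space that water also occupies. In atomistic simulations the calcium-free cavity usually loses its water, and tails can block it. In this Martini3 model it remains hydrated and takes in a few beads, chiefly headgroups, amounting to no more than roughly half the atomistic lipid. The network may prevent the narrowing needed for drying, or the water and interaction parameters may be responsible.

The wet pore does admit less lipid from the mixture. Once water is excluded, however, entry rises steeply and the membranes become practically indistinguishable. The proposed comparison would miss this dependence.

The better design crosses composition with hydration. Build POPC, the mixture and pure POPE, the last being needed to separate charge from the change of headgroup. Give each a wet pore and a dry one, holding everything else constant. The dry version is the most promising way to represent dewetting.

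One workable procedure removes the cavity water and applies the potential V = ½k(R − r)² to water beads at distances r < R from the centre of a pore-lining backbone ring, with no force elsewhere. Begin with R = 1.1 nm and adjust R and k until drying is confined to the cavity. GROMACS provides this as a spherical flat-bottomed restraint with a negative radius, with water reference coordinates placed at the centre. Because the sphere is stationary, restrain the backbone in both versions, using 1000 kJ/mol/nm² for equilibration and 1 kJ/mol/nm² for production, and verify alignment.

Simulate each condition for tens of microseconds, estimating errors from independent replicas. Count water, headgroups, tails and distinct lipids within 1 nm of the pore axis, over the 2 nm on the cytoplasmic side of the innermost filter residue. Multiply bead counts by about four for comparison with atomistic waters and heavy atoms.

Forced drying may leave a void that any lipid fills, concealing a preference that natural dewetting would retain. The student should therefore report two composition effects, one for each hydration state.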